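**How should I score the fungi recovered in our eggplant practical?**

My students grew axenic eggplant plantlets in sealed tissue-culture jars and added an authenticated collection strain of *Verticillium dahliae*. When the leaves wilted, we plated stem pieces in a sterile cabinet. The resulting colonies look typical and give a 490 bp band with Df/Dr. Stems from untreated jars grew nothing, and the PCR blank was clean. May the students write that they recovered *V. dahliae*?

**Best answer:** Yes, they may. That band becomes unreliable when a culture's origin leaves its identity open, as with field plants. Those can harbour *Gibellulopsis nigrescens*, which resembles *V. dahliae* and can amplify with the same primers, so field isolates need their ITS sequenced and compared with trusted references. Your plantlets were axenic and enclosed, and the only fungus they received was already authenticated. There was no source of a lookalike, which the untreated jars bear out. Score the colonies as recovered *V. dahliae* on the evidence you have.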